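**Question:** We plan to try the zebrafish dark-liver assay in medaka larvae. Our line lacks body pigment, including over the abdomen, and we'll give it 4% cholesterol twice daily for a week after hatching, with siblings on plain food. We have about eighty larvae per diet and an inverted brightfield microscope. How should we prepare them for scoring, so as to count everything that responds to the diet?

**Best answer:** Most people would worry about pigment obscuring the liver, but your line removes that difficulty.

I'd think about whether the animals will be facing any challenge when you look. A treatment can leave a system apparently normal until a second demand arrives, so measurements made in comfort tend to sell it short. Mycologists meet this when a compound looks inactive against Cryptococcus in an ordinary air incubator, but stops its growth at the carbon dioxide concentration found in the body.

Your equivalent of ordinary air is a steady food supply. In zebrafish larvae, about a third of responders can have clear livers while fed. They darken on fasting, possibly as fat arrives from other tissues. If medaka do the same, prompt scoring will give you too low a count.

Allow about 48 hours without food. It's tempting to stop at 24 for fear of burning off the liver fat, but in zebrafish that is hardly better than no fast, and opacity becomes stronger over the second day. The evidence is modest and comes from another species, so check it in yours. Move both groups to clean water two hours after the last meal, keep some in separate wells, and photograph those at 0, 24 and 48 hours under identical lighting. Stain a few with Oil Red O. Use the 48-hour score if it distinguishes the diets best and your fasted controls are still clear.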